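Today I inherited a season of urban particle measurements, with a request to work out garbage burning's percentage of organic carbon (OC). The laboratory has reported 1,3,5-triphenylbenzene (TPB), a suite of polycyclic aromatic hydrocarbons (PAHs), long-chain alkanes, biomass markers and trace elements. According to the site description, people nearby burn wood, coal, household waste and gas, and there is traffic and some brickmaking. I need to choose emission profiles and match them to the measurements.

A quick answer would probably charge garbage burning for PAHs that came from gas, and still look well fitted. I could easily produce it by discarding gas as a percent or two of OC with no tracer of its own. But TPB does not lock the garbage contribution in a chemical mass balance. Shared compounds, especially benzo[ghi]perylene and the C30 and C32 n-alkanes, pull on it too. Without PAH-rich gas, garbage may come out a third to two-thirds higher while unapportioned OC shrinks.

I will work in this order.

1. I include gas from the start, because it is burned here. Natural gas can represent LPG. My test for any small source is F × S/C for each fitted marker, where F is its marker-to-OC ratio, S its OC and C the ambient concentration. Omission is reasonable when all those shares are small.
2. I fit TPB with the PAHs and the odd and even n-alkanes, then identify the influential species in the modified pseudo-inverse normalized matrix.
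3. I look for collinear profiles. Should brick kilns prove inseparable from biomass and need excluding, I record that their OC could be misassigned or left over.
4. I delete gas for one otherwise unchanged run and tabulate every source, since coal can swell as well. Nearly equal R² and χ² will not mean equal answers. I judge them together with fuel knowledge and residuals, particularly overpredicted TPB, and give no credit simply for a smaller remainder.
5. I exchange one garbage or biomass profile per run, covering flaming and smoldering waste and locally plausible fuels. Stigmastanol would support including dung.
6. I plot log TPB against log fine-particle antimony, looking only for moderate agreement, and report the base percentage with the spread across runs.

There is little evidence on how widely that rough inflation applies, and a slightly better fit cannot prove accuracy. Step 4 will measure the sensitivity here.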